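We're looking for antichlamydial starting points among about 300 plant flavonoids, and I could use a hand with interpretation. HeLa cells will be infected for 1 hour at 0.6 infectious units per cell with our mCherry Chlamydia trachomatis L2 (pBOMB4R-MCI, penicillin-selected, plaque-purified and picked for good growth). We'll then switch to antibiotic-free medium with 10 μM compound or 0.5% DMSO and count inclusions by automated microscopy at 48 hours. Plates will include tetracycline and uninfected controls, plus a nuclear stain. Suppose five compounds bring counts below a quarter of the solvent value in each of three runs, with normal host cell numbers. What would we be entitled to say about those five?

Your final number depends on a bacterium entering a cell, multiplying, keeping its plasmid and making enough mCherry for the software to recognise an inclusion. At 0.6 infectious units per cell, roughly 45% of cells should be infected, giving you plenty of range. The compounds arrive after the infection hour, so you are mainly testing events after entry.

One way to lose counts is to lose the reporter once penicillin is withdrawn. However, the plasmid is present in several copies, your stock is clonal, and the assay covers about one developmental cycle. An inclusion stays red even if some of its bacteria lose the plasmid, and spontaneous loss also occurs in the DMSO wells. A compound would have to cause almost immediate loss in three quarters of inclusions while sparing growth, which is unlikely.

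Flavonoids can also absorb light and fluoresce, but most absorb in the ultraviolet and blue, well away from mCherry's excitation near 587 nm. At 10 μM they are very unlikely to hide that many inclusions. Finally, inclusions could leave with dying host cells, but losing three quarters of the infected cells would remove roughly a third of the monolayer. Your normal nuclear counts argue against that, although they don't exclude subtler effects on the host.

You can therefore call these five reproducible antichlamydial hits: at 10 μM, added after infection, they reduce detectable L2 inclusions in HeLa cells by more than 75% without evident host cell loss. You can't yet say that they kill the bacteria, since small, stalled inclusions may fall below the counting threshold, or whether the target is bacterial or host. I'd take all five into dose-response and viability testing with fresh compound, confirm them by MOMP or LPS staining of the untransformed strain, and titre infectious progeny on fresh cells. I would expect the inhibition to hold up.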